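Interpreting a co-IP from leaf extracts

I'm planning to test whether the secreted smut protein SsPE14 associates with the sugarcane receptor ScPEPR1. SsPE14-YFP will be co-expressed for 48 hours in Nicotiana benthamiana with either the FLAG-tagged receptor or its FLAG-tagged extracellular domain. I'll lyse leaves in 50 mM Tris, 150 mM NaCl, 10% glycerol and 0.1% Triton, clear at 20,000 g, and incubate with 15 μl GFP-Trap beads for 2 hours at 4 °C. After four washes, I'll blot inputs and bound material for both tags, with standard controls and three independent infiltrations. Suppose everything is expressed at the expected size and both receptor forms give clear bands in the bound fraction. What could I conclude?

The first alternative I consider is that the receptor sticks to YFP or the beads. Overexpressed leucine-rich repeat proteins can be sticky, but to explain clear bands, that binding would have to survive four washes and would also appear without SsPE14. I take the standard controls to include each receptor form with free YFP or an unrelated YFP fusion, which tests exactly this. If those lanes are clean at comparable receptor input and captured YFP, the explanation fails.

Next I wonder about solubilisation. Triton at 0.1% is mild for leaf extract, and a 20,000 g spin can leave small membrane fragments, so the full-length receptor might travel with the bait in a shared fragment. That would concern me more if it were the only positive. The extracellular domain has no membrane anchor and is recovered too, so I would need both proteins to remain trapped in vesicles despite the detergent, with the bait still accessible to the beads. That is much less likely than association through the domain the two constructs share.

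Finally, a plant protein could bridge the pair, or they could meet after lysis. Both are possible in any leaf co-IP, and they limit claims about direct contact and location without undermining the association itself.

With clean controls in the three infiltrations, I would conclude that SsPE14 associates with ScPEPR1 when co-expressed in N. benthamiana, and that the extracellular domain is sufficient, so the transmembrane and kinase regions are not required. This fits a secreted protein engaging the outer face of the receptor. Direct binding would need purified proteins, and any effect on receptor signalling during sugarcane infection would need a functional experiment.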